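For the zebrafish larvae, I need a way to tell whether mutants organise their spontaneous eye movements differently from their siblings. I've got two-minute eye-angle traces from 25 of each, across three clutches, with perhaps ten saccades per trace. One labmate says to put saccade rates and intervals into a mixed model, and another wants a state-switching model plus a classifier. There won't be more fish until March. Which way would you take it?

I'd go with the mixed model. Ten saccades per fish can reveal a sizeable difference in rate or timing, but they say very little about hidden states, and classifier accuracy from 50 fish would be uncertain by roughly 14 percentage points either way.

Analyse counts with a negative binomial regression, using genotype and clutch as fixed effects and log usable time as an offset. Three clutches are too few to estimate a random effect well. Model log intervals with the same predictors plus a random intercept for fish. To get at organisation, add a logistic mixed model of whether each saccade reverses the previous direction, which captures the simplest sequence structure without hidden states.

Choose one primary outcome now, check saccade detection blind to genotype, and plot every fish by clutch to see whether the effect points the same way in all three. Keep fish with no saccades in the count analysis, as they vanish from the intervals. It's also worth measuring drift back towards centre after each saccade, since poor gaze holding can leave rates untouched.

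State switching becomes worthwhile if the traces suggest bursts separated by long pauses and you can record for longer. In that case, aim for 15 to 20 minutes per fish in March, and use the present data to plan the sample size.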